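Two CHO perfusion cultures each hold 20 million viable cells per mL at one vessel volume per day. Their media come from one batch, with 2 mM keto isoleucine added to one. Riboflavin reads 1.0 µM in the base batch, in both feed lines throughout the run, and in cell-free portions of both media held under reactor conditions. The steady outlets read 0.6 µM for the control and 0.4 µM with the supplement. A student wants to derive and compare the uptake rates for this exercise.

A hasty calculation would overstate uptake if it used the base concentration for a feed that had already lost riboflavin. Millimolar keto isoleucine can cause such a loss before cells are involved, even when thiamine is unchanged. Here, however, both feeds and both cell-free portions match the base batch, so the ordinary balance applies.

Per unit of vessel volume, riboflavin enters at D × Cin and leaves at D × Cout, where D is the perfusion rate. Cells at viable density Xv remove it at q × Xv. At steady state, with no chemical loss,

0 = D × Cin − D × Cout − q × Xv,

and therefore q = D × (Cin − Cout)/Xv.

Since 1 µM equals 1 nmol per mL, the control consumes 1 × (1.0 − 0.6)/20 = 0.02 nmol per million cells per day. The supplemented culture consumes 1 × (1.0 − 0.4)/20 = 0.03 in the same units. Subject to normal measurement uncertainty, the difference is cellular uptake, and neither a correction nor extra riboflavin is required.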